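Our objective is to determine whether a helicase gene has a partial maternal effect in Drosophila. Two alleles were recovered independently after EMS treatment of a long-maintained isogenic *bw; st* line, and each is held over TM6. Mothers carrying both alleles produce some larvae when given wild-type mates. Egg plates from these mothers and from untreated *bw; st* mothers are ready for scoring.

The sole control is a long-inbred line, which could fail to hatch about half the time and so obscure a real effect. Because this weakness is little studied, we will check it against TM6 sisters. Embryos from all three maternal genotypes will be fixed at roughly 50 and 90 minutes and staged with DAPI. We will run ordinal regressions of cycle on genotype and time, both including and excluding the parent's earliest arrest class throughout. We will infer a maternal effect if exclusion reconciles the controls while mutants remain delayed against each. Failure at the same stage would require transgenic rescue or outcrossing.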